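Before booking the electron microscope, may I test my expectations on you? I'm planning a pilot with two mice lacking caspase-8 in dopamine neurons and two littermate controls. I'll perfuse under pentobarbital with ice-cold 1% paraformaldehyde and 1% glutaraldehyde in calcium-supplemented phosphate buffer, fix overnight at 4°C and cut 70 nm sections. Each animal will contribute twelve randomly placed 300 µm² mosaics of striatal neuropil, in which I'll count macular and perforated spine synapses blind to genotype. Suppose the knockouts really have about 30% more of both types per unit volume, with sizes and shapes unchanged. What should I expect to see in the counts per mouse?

You should expect about 30% more synapse profiles per knockout mouse, with the increase much clearer for macular synapses than for the rarer perforated ones.

The chance that a section cuts a synapse depends on its size and shape and on section thickness. Those are the same in both groups, so 30% more per volume becomes 30% more per area. I did wonder whether sampling different amounts of neuropil could tilt the totals, but every mouse contributes twelve mosaics of 300 µm², or 3,600 µm². The areas are equal by design, and random placement with blind counting keeps selection from favouring either genotype.

For scale, I'd assume roughly 15 to 20 recognisable spine synapses per 100 µm², which gives something like 600 per control and 780 per knockout. If around a tenth look perforated, that would be about 540 versus 700 macular profiles, and 60 versus 80 perforated ones. These baselines are only rough, and a single section will make some perforated synapses look macular, but it will do so equally in both groups.

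How much will the numbers scatter? Counting noise is roughly the square root of the count, so it is about 4% for macular synapses and 11–13% for perforated ones. Patchiness in the tissue and real differences between mice will add to that. Against a 30% effect, both knockouts will probably exceed both controls in macular and total counts. The perforated counts should be higher on average too, although a knockout and a control could land close together or swap places. The perforated share should stay about the same.

With two mice per genotype, you will get the direction and approximate size of the effect, which is what a pilot is for. I'd book the microscope and plot the four animals individually.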